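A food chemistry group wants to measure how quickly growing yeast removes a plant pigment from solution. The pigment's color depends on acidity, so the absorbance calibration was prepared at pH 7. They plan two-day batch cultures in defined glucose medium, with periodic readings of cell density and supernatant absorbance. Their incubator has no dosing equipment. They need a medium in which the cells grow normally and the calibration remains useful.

Start from the proton balance. Building ammonium into biomass releases roughly one proton per nitrogen, so ammonium cultures acidify as they grow. Urea is uncharged and avoids that release, and cultures fed only urea drift upward.

For small changes, pH fall ≈ net acid produced per liter ÷ buffer capacity.

Enlarging the denominator is costly, since at pH 7 roughly 35 mM citrate-phosphate already produces a lengthy lag. The numerator must therefore shrink. Using only urea overshoots and can slow growth considerably, so the solution is a blend whose opposing effects nearly cancel.

The working proportions are empirical: 2.5 g/L ammonium sulfate and 2.5 g/L urea. Combine these with 20 g/L glucose, required supplements and 1.7 g/L yeast nitrogen base free of amino acids and ammonium sulfate. The small remaining acid load needs only 16.5 mM Na₂HPO₄ and 1.8 mM citric acid. Set the pH and filter, because heating breaks urea down.

Cancellation is incomplete, so calibrate the pigment down to about pH 6.5 and measure each sample's pH. Few strains have been checked, so confirm growth against standard medium first.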